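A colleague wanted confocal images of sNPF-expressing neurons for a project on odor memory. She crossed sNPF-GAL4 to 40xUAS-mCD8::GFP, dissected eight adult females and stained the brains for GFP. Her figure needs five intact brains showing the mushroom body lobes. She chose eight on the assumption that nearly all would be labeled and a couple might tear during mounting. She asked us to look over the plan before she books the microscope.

Her plan is sound. Assuming that a driver labels whatever contains the peptide goes wrong when sNPF-GAL4 is aimed at clock neurons. There, at least one line gives about zero s-LNvs and LNds per hemisphere in females and under 0.5 of each in males, against a predicted four and two. Her target, however, is the mushroom bodies, which this driver labels reliably. Her main losses will come from handling, and three spare brains are a reasonable allowance. She should book the microscope, image all eight and prepare the figure as intended.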